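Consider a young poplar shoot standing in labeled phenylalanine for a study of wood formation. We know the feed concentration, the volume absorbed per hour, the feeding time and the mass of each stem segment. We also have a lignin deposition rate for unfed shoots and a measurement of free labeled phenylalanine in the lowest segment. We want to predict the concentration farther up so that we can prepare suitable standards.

Label enters at volume rate Q and concentration C, so after time t:

QCt = free label + label in lignin + label elsewhere.

Solving for free label requires both other terms. The last is unknown, and the unfed rate may understate lignin because extra phenylalanine appears to accelerate its synthesis. Thus QCt is only a ceiling, and subtraction can overshoot the upper pool a hundredfold.

Now include position. If segment i removes a fraction f(i) of the arriving label J(i), then:

J(i+1) = J(i) × [1 − f(i)].

A lignifying base with large f deprives everything above it, however fast water moves. Native pools can stay uniform because cells make their own phenylalanine.

Since f is unknown, anchor the prediction to the measured basal concentration B, writing upper concentration as B/R. In Arabidopsis, R is roughly 20–30 beyond the first 2 cm. Start with standards centered on B/20, spanning about B/350 to 1.5B.

Capture is inferred, and poplar may differ. Measure labeled and unlabeled pools in rinsed, consecutive 2 cm segments, then substitute your own R.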